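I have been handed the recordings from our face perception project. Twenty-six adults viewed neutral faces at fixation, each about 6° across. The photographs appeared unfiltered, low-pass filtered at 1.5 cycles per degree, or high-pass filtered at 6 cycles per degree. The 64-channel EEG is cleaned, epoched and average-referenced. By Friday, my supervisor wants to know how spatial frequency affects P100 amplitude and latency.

My first thought was to pool O1, Oz and O2. But small, central high-pass faces can produce a negative peak at all three during the P100 window, probably because fine detail evokes an overlapping occipital negativity. Dropping Oz would not fix that. Adding lateral sites to the pool would mix opposite polarities in one condition, which should shrink its P100 and distort its latency. An average collapsed across conditions could still look normal, since two positive responses can outweigh one negative response.

Here is what I will do.

1. I will plan to measure all three conditions at PO7 and PO8.
2. Before extracting anything, I will plot each condition's grand average at Oz, O1, O2, PO7 and PO8, with scalp maps around 100 ms. A site qualifies only if it has a positive-going peak in every condition, regardless of the effect size there. Reports of the reversal are mixed, so these plots decide whether it applies to us.
3. I will choose one window with room on both sides of every condition's peak, starting with 60 to 140 ms and extending it if needed. Labs disagree on whether the high-pass P100 is earlier or later, and smaller or larger, so I will assume no order.
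4. In each participant's condition average, I will record the amplitude and latency of the highest local maximum, separately at each electrode.
5. I will confirm that each pick precedes the N170, the negative peak at P7 and P8 between 130 and 200 ms. If picks cluster at the window's edge, I will widen it for all conditions and measure again. I will flag absent peaks and check them for reversed polarity.
6. I will analyze both measures with spatial frequency and hemisphere as within-participant factors.

Some overlap may remain at PO7 and PO8, so I will not treat an earlier peak as proof of faster processing.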